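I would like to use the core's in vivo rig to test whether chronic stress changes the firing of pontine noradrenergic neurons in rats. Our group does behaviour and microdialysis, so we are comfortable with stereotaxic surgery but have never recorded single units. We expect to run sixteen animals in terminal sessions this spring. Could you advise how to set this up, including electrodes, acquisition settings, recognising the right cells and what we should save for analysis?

I'd target locus coeruleus, practising on two extra rats first.

1. Use urethane (1.2 to 1.5 g/kg intraperitoneally), maintain 37°C, and interleave groups blind, matching anaesthetic depth because it affects firing.

2. Lower 2 M saline glass pipettes containing Pontamine blue (4 to 10 megohms), nose down 15 degrees, about 3.7 mm behind lambda, 1.2 lateral and 5.5 to 6.5 deep.

3. Sample at 30 kHz, filtering at 100 to 8,000 Hz.

4. Look for 0.5 to 5 Hz firing with a burst and pause after contralateral paw pinch. Jaw responses mean move medially. Requiring broad or notched spikes can lose real cells. A disproportionately late trough (onset-to-trough divided by onset-to-zero-crossing time, main peak upward) may discriminate better, but check it against pinch responses first.

5. Record three baseline minutes and ten pinches per cell, aiming for six cells per rat. Finish with clonidine, dye marking and histology.

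Save raw traces, stimulus times, depths and EEG, and analyse cells nested within rats.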